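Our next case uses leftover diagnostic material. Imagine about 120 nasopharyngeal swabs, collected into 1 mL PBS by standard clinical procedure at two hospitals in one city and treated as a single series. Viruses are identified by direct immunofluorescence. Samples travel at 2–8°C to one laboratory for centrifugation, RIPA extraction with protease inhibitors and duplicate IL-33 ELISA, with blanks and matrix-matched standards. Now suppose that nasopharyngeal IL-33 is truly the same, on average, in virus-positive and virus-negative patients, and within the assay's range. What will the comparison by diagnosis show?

We are comparing two groups with the same true mean, so a systematic difference could appear only if something in collection or measurement tracked the diagnosis. We might wonder about pooling two hospitals, since a more vigorous swab or a longer wait before transport could change how much IL-33 is recovered. To create a false difference, however, one hospital would have to yield appreciably different readings and also contribute a substantially different proportion of virus-positive patients. We have little reason to expect that combination. Both serve one city and use the standard procedure with the same volume of PBS, and every sample travels cold to one laboratory for the same extraction and assay. The remaining variation in swabbing should fall on both groups, widening the scatter without separating them, so we can reasonably treat the samples as one series.

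Individual values may vary widely, and the two sample means will not match exactly. Apart from the usual one-in-twenty chance of a false positive at the 5% level, we will find overlapping distributions and no significant difference in IL-33 between virus-positive and virus-negative patients.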